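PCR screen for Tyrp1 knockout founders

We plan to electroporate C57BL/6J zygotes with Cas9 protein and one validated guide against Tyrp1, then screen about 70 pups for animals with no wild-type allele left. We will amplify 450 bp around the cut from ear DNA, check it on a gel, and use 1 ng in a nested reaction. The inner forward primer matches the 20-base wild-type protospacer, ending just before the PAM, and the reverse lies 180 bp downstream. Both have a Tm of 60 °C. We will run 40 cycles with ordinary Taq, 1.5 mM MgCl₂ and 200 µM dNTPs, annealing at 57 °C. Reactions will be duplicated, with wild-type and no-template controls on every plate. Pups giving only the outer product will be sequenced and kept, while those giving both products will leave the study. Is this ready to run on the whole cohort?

Cas9 usually cuts three bases upstream of the PAM, so the first 17 bases of your inner primer lie before the break. A small insertion or deletion will often leave those intact and change only the last few. Depending on the local sequence, some edited alleles will present just one mismatch, or none.

Your screen needs those alleles to give no band, but these are everyday PCR conditions, suited to getting a product. Taq extends mismatched ends inefficiently, yet it does extend them, and annealing three degrees below the Tm offers little discrimination. One nanogram of a 450 bp amplicon is also about two billion templates, compared with a few hundred copies of the locus in a nanogram of mouse DNA. Even rare extension creates plenty of molecules with a perfect primer site, and 40 cycles should carry those to plateau.

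I would therefore expect many pups with no wild-type allele to give the inner band and be thrown out, although results differ between labs on how readily small-indel alleles amplify in ordinary PCR mixes. Even with a perfectly selective primer, a trace of unedited tissue in an otherwise useful mosaic founder could give the same result.

The controls would not warn you. Wild-type DNA shows that the reaction works, and clean blanks argue against reagent contamination, but neither shows that a small indel fails to amplify. Duplicates would simply agree on the wrong answer. Sequencing the retained pups protects you against keeping a wild-type animal, while leaving every mistaken rejection invisible. Strain variation under the primer is not a serious concern in inbred C57BL/6J, and a validated guide makes poor cutting less likely, though that is what the result would resemble.

Coat colour gives you some independent information, since loss of Tyrp1 turns black fur brown. It cannot identify the alleles, however, or exclude a small wild-type contribution.

I am confident this is not ready to decide which animals leave. Drop the nested step, Sanger sequence the outer product from all 70 pups, and resolve the mixed traces against a wild-type trace. That fits on one plate and also distinguishes frameshifts from in-frame changes. Keep every pup until its sequence is read, and confirm the chosen alleles in the offspring, because ear traces can miss minor alleles present in the germline.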